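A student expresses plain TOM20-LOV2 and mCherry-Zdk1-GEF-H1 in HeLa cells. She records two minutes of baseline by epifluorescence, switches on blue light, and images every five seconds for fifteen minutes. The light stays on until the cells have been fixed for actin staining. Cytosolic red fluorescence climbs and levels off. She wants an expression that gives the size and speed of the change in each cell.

The plain anchor causes trouble when cargo must return to mitochondria, because it tends to aggregate and can recapture poorly. These cells are illuminated through fixation, so nothing depends on a return. The anchor is adequate, and an ordinary fit to the rise will do.

1. Describe the pools. Let T be the total exchangeable cargo and C the cytosolic amount, leaving T − C on mitochondria. Treat T as constant over this short movie.

2. Write the balance. Under steady light, let cargo leave mitochondria with effective rate constant a and bind with effective rate constant b. Then dC/dt = a(T − C) − bC.

3. Solve it. With k = a + b, the cytosolic amount approaches aT/k, and its distance from that plateau shrinks as exp(−kt).

4. Convert to fluorescence. Because the signal is approximately linear in C, F(t) = F_base + (F_lit − F_base)(1 − exp(−kt)). Here t starts when the light comes on, F_base is the starting signal, and F_lit is the plateau.

5. Extract the signal. In every frame, take the minimum intensity within a cytoplasmic region that avoids the nucleus and dense mitochondria. This limits the contribution from bound cargo. Subtract background and correct for bleaching.

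6. Fit each cell. Average the first two minutes to obtain F_base, then estimate F_lit and k by least squares. Confirm that mitochondrial fluorescence fades as the cytosol brightens. If the residuals show a systematic pattern, read the plateau and halfway time directly from the trace.

7. Report the size of the change as (F_lit − F_base)/F_base and its half-time as ln(2)/k. State the light power, since both can depend on it.

The student can use her existing movies and compare these values directly with each cell's actin staining.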